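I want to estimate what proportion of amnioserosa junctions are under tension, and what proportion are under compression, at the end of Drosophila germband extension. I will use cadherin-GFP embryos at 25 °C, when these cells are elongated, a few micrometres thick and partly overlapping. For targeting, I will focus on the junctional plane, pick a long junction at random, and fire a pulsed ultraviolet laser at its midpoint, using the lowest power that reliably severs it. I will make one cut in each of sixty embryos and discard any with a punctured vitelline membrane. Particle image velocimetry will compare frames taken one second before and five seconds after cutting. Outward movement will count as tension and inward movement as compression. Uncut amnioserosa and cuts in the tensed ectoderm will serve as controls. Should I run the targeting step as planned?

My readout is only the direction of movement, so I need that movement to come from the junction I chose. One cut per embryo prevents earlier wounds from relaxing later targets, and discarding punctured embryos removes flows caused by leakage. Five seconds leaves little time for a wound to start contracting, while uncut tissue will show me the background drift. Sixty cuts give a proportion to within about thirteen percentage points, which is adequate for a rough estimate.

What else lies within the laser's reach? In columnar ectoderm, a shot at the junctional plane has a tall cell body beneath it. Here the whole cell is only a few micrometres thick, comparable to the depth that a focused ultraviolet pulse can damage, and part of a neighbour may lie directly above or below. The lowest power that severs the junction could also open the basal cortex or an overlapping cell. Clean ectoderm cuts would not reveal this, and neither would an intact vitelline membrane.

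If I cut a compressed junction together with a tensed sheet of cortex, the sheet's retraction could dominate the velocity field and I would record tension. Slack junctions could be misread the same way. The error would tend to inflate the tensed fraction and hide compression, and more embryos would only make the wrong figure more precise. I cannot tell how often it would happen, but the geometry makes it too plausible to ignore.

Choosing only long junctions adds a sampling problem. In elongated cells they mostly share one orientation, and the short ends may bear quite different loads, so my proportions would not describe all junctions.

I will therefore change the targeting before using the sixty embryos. The change has to cover more than the cortex, because experimental findings in this tissue, though still sparse, point to a particular hazard in its nuclei. These often extend beyond their own cell's apical outline and lie under junctions, and shots that hit them tend to move outward in a tissue that mostly moves inward. Nobody is sure why, and I could not have predicted it from the cell shapes. It would risk inflating my tensed fraction, and outlining the membranes would not directly show the damage.

I will image histone-RFP together with cadherin-GFP, taking a stack down through the nuclei immediately before each shot. A few pilot cuts, deliberately placed over and away from nuclei, will show whether the association holds in my embryos and how much clearance the lowest effective power needs. For the main series I will draw randomly from junctions of all lengths that have this clearance, then image the nuclei again and set aside any hits, judged without sight of the velocity field. The resulting proportions will apply to that accessible set, and will still reflect some load released from the neighbouring cortex.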